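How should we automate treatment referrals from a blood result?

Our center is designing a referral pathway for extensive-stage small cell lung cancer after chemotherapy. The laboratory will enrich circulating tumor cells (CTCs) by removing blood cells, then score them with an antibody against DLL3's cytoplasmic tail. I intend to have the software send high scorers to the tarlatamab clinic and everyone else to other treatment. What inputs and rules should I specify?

Remove the automatic diversion of low scorers. High scores predict response or stable disease, and low scores are unfavorable, but roughly a quarter of low scorers still respond or stabilize. Your rule would turn them away.

The antibody detects one epitope inside the cell, while tarlatamab binds the extracellular domain. A tumor can respond even with numerous negative CTCs and working controls. Those cells can lack a normal tail splice variant, a change that probably blocks staining while leaving surface DLL3 for the drug.

Agree on this sequence with the laboratory.

1. Start with 10–20 mL of pretreatment blood, deplete the blood cells, and save material for further stains and RNA.
2. Fix for 10 minutes in 0.5% paraformaldehyde. Use the tail antibody at 0.375 μg/mL, adjusting by titration.
3. Define a CTC as a cell negative for leukocyte markers and positive for DLL3, epithelial markers or both. Most DLL3-positive CTCs have no epithelial signal, so it cannot be mandatory.
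4. Send the software both counts, and calculate 100 × DLL3-positive CTCs ÷ all CTCs. Below 25% is low. Verify this threshold locally, since it is specific to one antibody used after blood-cell depletion.
5. Display negative results as "DLL3 cytoplasmic epitope not detected".
6. Make plentiful negative CTCs trigger a second test automatically. This is the key addition. The laboratory should stain split aliquots with the tail antibody and a validated extracellular antibody, including positive and negative cell lines.
7. When only the extracellular stain is positive, alert the oncologist and sequence the transcript's tail-encoding region. The first assay change to try is an antibody matched to tarlatamab's binding site, with its own validated threshold.
8. When both are negative, prompt the oncologist to consider tissue testing if the choice of treatment depends on it. Expression varies within tumors, and blood results describe only the cells collected.

Refer high scorers as planned, and send low scorers to clinician review with tarlatamab still among their options.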